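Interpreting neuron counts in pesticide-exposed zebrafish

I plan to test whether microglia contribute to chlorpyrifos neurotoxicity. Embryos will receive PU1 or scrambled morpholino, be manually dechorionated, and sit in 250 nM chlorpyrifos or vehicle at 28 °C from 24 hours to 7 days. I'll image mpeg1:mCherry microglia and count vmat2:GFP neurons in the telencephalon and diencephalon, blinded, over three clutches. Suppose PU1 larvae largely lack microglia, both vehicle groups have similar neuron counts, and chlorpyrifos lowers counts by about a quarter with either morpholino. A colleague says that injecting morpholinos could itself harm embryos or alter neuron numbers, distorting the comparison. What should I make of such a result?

The telling detail is that each morpholino has its own vehicle group, and those two groups have similar neuron counts. Morpholinos can cause developmental delay and neuronal death, so your colleague's concern is reasonable in general. Here, though, all four groups are injected, so injury from the injection itself is shared. Any substantial neuron loss peculiar to the PU1 morpholino should have lowered counts in its vehicle group, and it did not.

For morpholino toxicity to be hiding a real contribution from microglia, it would have to leave baseline counts untouched while increasing sensitivity to chlorpyrifos by just enough to cancel the protection gained from removing them. That is a contrived explanation for two matching losses. Your imaging also shows that the knockdown did its job, since the larvae largely lack microglia.

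I would take the result at face value. Chlorpyrifos at 250 nM reduces vmat2:GFP neuron counts by about a quarter by day 7, and microglia are not required for that reduction in the regions you counted. There is no sign that they offer appreciable net protection either, since their absence did not make the loss worse. Report the percentage loss under each morpholino and the morpholino-by-treatment interaction with its confidence interval, accounting for clutch, so readers can see how large a microglial contribution your data exclude.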